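A plant breeder would naturally write off an eggplant line whose anthers yield only shapeless callus on standard medium. Yet some such lines make embryos on a dilute, low-sugar medium with a different hormone. Which ingredient matters is unknown.

An enzymologist might similarly reject fungal transferases that fail to cut a test ester with glutathione present. Some cut it once this customary partner is omitted, probably because the two compete. Each verdict mistakes a poor fit with the test for inability.

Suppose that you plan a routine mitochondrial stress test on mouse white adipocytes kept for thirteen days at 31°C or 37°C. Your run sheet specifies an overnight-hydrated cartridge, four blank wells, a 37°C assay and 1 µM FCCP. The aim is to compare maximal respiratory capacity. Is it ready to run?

The sheet offers two kinds of cell only one environment, so either could be misjudged. Temperature is your medium or additive, and the cooled cells risk being written off as having gained no capacity. Unlike the enzymes, they will give a healthy signal, so nothing will look wrong.

Their roughly 2.5-fold basal increase survives at 37°C, but the higher maximum they show at 31°C may not, for unresolved reasons. Amend the sheet:

1. Assay both groups side by side at 31°C and at 37°C.
2. Equilibrate for 90 minutes at assay temperature without CO2.
3. Subtract rotenone/antimycin-resistant respiration and normalise to DNA.
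4. Compare maxima within each temperature.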